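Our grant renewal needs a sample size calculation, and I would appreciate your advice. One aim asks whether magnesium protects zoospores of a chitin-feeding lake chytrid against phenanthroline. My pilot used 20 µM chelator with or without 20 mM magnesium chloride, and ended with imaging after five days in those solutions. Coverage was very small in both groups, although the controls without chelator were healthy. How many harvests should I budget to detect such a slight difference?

I would repeat the pilot before calculating anything. Your slight difference describes growth under inhibition, and it could conceal a substantial difference in survival. If magnesium leaves spores viable but arrested, extra harvests will only measure two nearly empty surfaces more precisely.

Run your four treatments in duplicate on at least three fresh harvests, with magnesium present from the start. After the day 5 images, substitute unsupplemented, chelator-free medium throughout the plate, taking care to keep the spores. Give the phenanthroline-only wells that identical change so that spontaneous recovery is accounted for. Image the sporangia on day 9.

Compute coverage with magnesium and chelator minus coverage with chelator alone at both times. Then simulate power from a beta mixed model, using the new variation among harvests and wells and the smallest day 9 advantage you would care about.

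Budget for a partial effect, and remember that your species may show none. Should both groups fail to regrow, ease the exposure first. Should they recover equally, strengthen it.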